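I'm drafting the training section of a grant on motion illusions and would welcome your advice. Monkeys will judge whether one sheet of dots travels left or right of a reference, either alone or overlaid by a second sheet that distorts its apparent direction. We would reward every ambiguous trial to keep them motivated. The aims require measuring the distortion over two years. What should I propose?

Write in a checkpoint and a fallback. Paying for every ambiguous answer sounds harmless, yet simulated learners with separate criteria shift them under that schedule and end up reporting much less illusion. Monkeys can lose measured bias as well. My chief suspect is the same criterion learning, though I'd want an independent perceptual test before ruling out changed vision.

For the checkpoint, follow each overlay's bias against the single sheet from its introduction, controlling for display settings. Steady, precise estimates justify keeping your schedule.

For a decline, the first thing I'd reach for is a reward boundary that follows the estimated illusion. Refit the psychometric curves together after each response, using moderately broad, informative priors. Model each midpoint as a common decision bias plus a perceptual term, set to zero for the single sheet. Put the boundary at that term's posterior mean alone, paying rightward choices above it and leftward choices below. Simulated learners keep their bias this way when perception is constant, but bias already trained away isn't recovered.

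Budget about 30 sessions to compare schedules on new, matched, counterbalanced overlays, and commit to changing if only the fallback maintains the illusion.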